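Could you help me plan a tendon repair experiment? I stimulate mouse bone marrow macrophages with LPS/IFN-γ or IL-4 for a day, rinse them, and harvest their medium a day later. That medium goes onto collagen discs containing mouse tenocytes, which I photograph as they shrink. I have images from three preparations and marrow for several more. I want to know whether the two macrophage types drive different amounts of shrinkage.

Your images reflect only what the macrophages released after rinsing. M1 cells secrete much of their TNF-α early, so the rinse may have discarded the difference you want.

Harvest at 24 hours instead, and assay the cytokines. For each macrophage type, add recombinant factors to fresh medium at those concentrations, leaving out the stimulants. Confirm that this mixture, with stimulants restored, shrinks discs as the first-day medium does. If so, compare the mixtures alone. The evidence comes from human THP-1 cells, so assay your later harvest too to check timing in mice.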